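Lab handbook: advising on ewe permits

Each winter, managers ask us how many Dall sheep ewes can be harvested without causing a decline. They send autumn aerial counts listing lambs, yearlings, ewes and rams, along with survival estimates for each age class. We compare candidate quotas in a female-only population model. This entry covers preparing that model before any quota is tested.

Pool every yearling with the ewes when calculating the lamb ratio, then count yearling females twice when applying it.

1. Compute annual R = lambs / (ewes + yearlings of any or unknown sex). Observers call an unpredictable share of yearlings ewes, even when they list others separately. Only the combined total is immune to this.

2. Predict female lambs as 0.5 × R × (adult females + 2 × yearling females), all at one census. Halving selects daughters, and doubling replaces the omitted yearling males. Using breeders alone could make a herd with a harvestable surplus appear to be shrinking.

3. Enter the top row as 0.5 × R × [2 × lamb survival, yearling survival, adult survival], with the coming autumn's R. Lambs carry the doubling because they will then be yearlings, although they will not have bred.

4. Keep the 2 unless independent data show that surveys meet the yearling sexes unequally. In that case, use one plus males per female among yearlings.

5. Before testing quotas, confirm that a herd of known composition returns its own lamb count. This catches accounting errors, though it cannot reveal lambs missed from the air.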